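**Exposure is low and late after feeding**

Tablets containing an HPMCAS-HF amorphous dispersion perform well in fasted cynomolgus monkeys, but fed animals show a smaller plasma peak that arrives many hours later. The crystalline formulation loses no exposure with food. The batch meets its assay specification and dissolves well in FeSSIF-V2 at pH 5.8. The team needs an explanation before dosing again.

**Possible cause:** Intestinal pH in fed monkeys can fall to 5.0–5.5, where this polymer stays largely undissolved and the enclosed drug can crystallize. Passing at 5.8 does not exclude this.

**Action:** Repeat dissolution at pH 5.0, 5.5, 5.8 and 6.0 alongside the crystalline product, and analyze residues by X-ray diffraction. Suspect the formulation if only the dispersion drops with pH, reaching crystalline solubility or less, especially if crystals appear.

**Limit:** The mechanism is unproven in animals. Measuring their fed intestinal pH would help check it.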